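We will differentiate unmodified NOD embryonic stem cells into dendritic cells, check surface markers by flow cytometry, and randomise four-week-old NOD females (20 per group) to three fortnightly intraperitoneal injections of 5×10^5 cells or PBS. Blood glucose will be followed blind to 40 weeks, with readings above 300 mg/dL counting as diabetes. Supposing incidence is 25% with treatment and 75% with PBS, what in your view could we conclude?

The result corresponds to 5 of 20 treated mice becoming diabetic against 15 of 20 controls, giving a two-sided Fisher's exact p of roughly 0.004. Randomisation and blinded readings guard against bias, and 75% is a typical incidence for NOD females.

Could treatment merely have postponed disease? Most NOD females that develop diabetes do so by about 30 weeks, and follow-up extends 32 weeks beyond the last injection, so a brief delay cannot explain the gap. The PBS comparison tests the preparation as a whole, without identifying its mechanism.

You could conclude that early treatment with this dendritic cell preparation durably reduces diabetes through 40 weeks, by an estimated two-thirds.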